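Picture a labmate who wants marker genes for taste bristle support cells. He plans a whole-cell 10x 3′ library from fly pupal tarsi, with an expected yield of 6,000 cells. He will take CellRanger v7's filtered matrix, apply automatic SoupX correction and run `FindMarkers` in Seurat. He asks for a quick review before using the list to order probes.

His list could be built on overcorrected counts. CellRanger v7 routinely exceeds the expected yield in pupal legs, and those additional low-UMI barcodes can make SoupX overestimate contamination.

He should repeat the estimate using several barcode cutoffs near 6,000. If it settles at a lower level, and the barcodes lost have no markers of their own, he should rerun with `--force-cells=7200`, or higher if needed to keep the low-UMI peak in view. He can then remove that peak at the histogram's dip, redo SoupX and choose probes from the resulting markers.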